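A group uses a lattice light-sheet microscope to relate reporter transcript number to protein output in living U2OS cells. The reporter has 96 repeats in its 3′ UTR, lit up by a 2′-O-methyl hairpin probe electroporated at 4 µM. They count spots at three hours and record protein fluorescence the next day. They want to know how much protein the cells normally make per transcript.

The 4 µM loading stands out. Spot count equals native abundance × probe-induced fold change × fraction detected. Detection typically saturates around 0.4-0.8 µM, while roughly 1.6 µM upward can raise mRNA and protein in some lines. Dividing by same-cell FISH counts cancels the fold change, so agreement cannot expose it. Each factor therefore needs its own measurement. Titrate against FISH to locate the detection plateau, then compare quantitative RT-PCR and protein flow cytometry with probe-free electroporated cells at three and 24 hours. Keep the lowest plateau dose that changes neither.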